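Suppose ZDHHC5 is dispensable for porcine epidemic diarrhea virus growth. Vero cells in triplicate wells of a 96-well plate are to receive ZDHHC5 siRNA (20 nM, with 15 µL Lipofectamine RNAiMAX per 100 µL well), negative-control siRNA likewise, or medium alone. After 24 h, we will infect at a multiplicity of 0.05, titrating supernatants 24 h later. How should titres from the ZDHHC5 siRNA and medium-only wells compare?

Consider what a Vero cell meets when the transfection mix arrives. A 96-well transfection normally uses roughly 0.3 µL of RNAiMAX, so 15 µL is about fifty times that, and 15% of the well volume. Within minutes to hours, excess cationic lipid coats the cell and disrupts its plasma and endosomal membranes. By 24 h, much of the monolayer will probably be rounded, detached or dead, and washing before infection will remove more. The virus then meets a few damaged hosts, while the medium-only wells offer a healthy monolayer. Losing most of the producing cells is easily enough to shift the titre.

Could the ZDHHC5 siRNA itself sicken the cells over 48 h? Sequence-specific toxicity is possible, but 20 nM is an ordinary dose, and any such effect should be small beside the lipid injury.

Even with ZDHHC5 dispensable, you should expect much lower titres in the ZDHHC5 siRNA wells than in medium alone, possibly near the detection limit. The negative-control siRNA wells should fall similarly, showing that the drop comes from transfection. Check whether 15 µL was meant to describe diluted reagent, use about 0.3 µL of stock per well, and confirm viability and knockdown at infection. Titres should then be similar, with negative-control siRNA as your main comparison.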